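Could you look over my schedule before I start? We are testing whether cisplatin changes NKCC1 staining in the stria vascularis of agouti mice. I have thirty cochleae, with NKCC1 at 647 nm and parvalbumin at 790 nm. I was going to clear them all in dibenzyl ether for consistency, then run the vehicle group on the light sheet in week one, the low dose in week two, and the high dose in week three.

Your images will record antibody fluorescence plus whatever the tissue emits, and in dibenzyl ether the stria emits progressively more after the first week or two. This affects 647 nm and above all 790 nm, sometimes exceeding the real stain even though the dyes are intact. Your schedule could therefore manufacture a dose response. Mix the groups across sessions, but also prevent the glow, because mixing cannot remove it.

1. Try ethyl cinnamate on one cochlea. More pigment will remain, so make sure NKCC1 is visible.
2. If it is, take the rest through hourly ethanol steps of 20, 40, 60, 80 and 100%, followed by fresh 100% overnight. Move them directly into ethyl cinnamate for at least a night. Stored dark at room temperature, they should last your three weeks.
3. If pigment hides the target, use dibenzyl ether in separate weekly batches, each imaged within seven days.
4. Keep everything off shakers and rockers so that the organ of Corti stays whole.
5. Run controls lacking primary antibody alongside, since these timings rest on a single strain. Graph their regional brightness by storage day in each channel, and treat any strial rise as your storage limit.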